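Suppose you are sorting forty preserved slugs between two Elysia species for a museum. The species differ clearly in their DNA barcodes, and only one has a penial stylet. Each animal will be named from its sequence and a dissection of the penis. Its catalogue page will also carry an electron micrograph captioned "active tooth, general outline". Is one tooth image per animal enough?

Start with what such an image samples. A radula is a file of teeth made one after another, with unused teeth in the ascending limb, then the active tooth, then older teeth in the descending limb. One image records one member of that series.

It can stand for all the cutting edges only if they are alike, and in Elysia aowthai a single radula can hold both smooth and finely denticulate teeth, for unknown reasons. Whether other Elysia do this is unsettled. A claim that an animal's teeth are smooth therefore needs scanning electron microscopy of both limbs, with any mixture reported. Where edges vary within an animal, they cannot separate species on their own.

Now trace where your names come from. They follow from the sequence and the stylet, so finding denticles on another tooth would move no specimen to the other species. The caption claims only the outline of the tooth shown. Nothing here requires that tooth to speak for the rest. Take one routine image per animal and sort as planned.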